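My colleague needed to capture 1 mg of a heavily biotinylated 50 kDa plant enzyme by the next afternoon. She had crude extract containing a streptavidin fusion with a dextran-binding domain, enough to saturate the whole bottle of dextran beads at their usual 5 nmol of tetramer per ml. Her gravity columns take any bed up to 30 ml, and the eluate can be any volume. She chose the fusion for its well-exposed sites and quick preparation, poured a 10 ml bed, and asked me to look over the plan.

A loading figure like hers arises when the fusion fills the available bead surface, often at a fairly low density. That can make amine coupling the better choice when bed volume is capped. Her columns have room to spare, however, and she can simply use more beads. At a provisional 1.5 targets per tetramer, her bed holds 5 × 1.5 × 10 = 75 nmol, against the 20 nmol she needs. Denser resin would gain her nothing useful, while immobilizing directly from extract saves time. Her choice is sound, and she should proceed.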